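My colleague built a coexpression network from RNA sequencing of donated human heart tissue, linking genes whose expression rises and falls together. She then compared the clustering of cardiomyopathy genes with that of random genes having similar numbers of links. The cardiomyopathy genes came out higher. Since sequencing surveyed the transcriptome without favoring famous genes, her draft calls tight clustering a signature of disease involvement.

The draft needs a comparison with non-disease genes of the same functional composition. Cardiomyopathy genes concentrate in processes such as contraction, whose members tend to be expressed together whether or not they cause disease. Broad sequencing coverage and equal link counts leave that explanation open.

She should assign several dozen broad GO process terms, omitting electronic annotations and any inferred from interactions or expression patterns. From annotated network genes unconnected with cardiomyopathy or related diseases, she should draw a set as large as her annotated disease list. Its mismatch is the sum, over terms, of the squared difference in gene counts. Because annotations overlap, she must reduce this through random single-gene replacements, retaining only improvements, until it reaches zero or levels off within 100,000 proposals.

After 1,000 independent runs, she should verify that the sets match well without being nearly identical. She can then report, for both matched and unmatched controls, the fraction reaching her clustering at each quartile. The gap may or may not survive. Until she checks, the finding is descriptive, with function an untested explanation.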